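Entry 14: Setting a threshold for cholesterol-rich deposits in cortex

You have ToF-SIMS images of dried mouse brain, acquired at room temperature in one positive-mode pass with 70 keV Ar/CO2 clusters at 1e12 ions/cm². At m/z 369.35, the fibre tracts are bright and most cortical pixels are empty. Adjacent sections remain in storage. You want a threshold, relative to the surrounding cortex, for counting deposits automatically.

Recover the cortical baseline before setting any threshold. Cholesterol occurs throughout the brain, so empty cortex suggests poor sensitivity or matrix suppression. A threshold built on it could count noise and miss deposits.

The likely cause is the beam. Ar/CO2 fragments cholesterol little, but counts also depend on how much each impact ejects and ionises. Under these conditions, even the harsher 40 keV C60 gives more m/z 369.35.

1. Reimage a spare section with water clusters, the first choice for grey matter. At 70 keV, start near 20,000 molecules per cluster.
2. If C60 is available, try it on fresh tissue at the same dose. Its performance differs between laboratories, and it too can nearly miss grey matter.
3. For each beam, average about five areas each in cortex and corpus callosum, using yield = counts / (dose × area).
4. Reacquire with the beam that shows cortex clearly. Favour water for a relative threshold, since it appears less prone to matrix effects.

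Check the regional contrast against independently measured concentrations, then derive your threshold from the new images.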